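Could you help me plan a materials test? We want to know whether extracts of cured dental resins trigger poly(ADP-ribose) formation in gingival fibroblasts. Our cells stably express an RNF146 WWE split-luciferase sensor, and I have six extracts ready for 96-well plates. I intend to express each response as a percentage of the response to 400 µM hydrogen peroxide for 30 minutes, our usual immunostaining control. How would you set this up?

Those percentages could be inflated or meaningless, because your reference wells may be no brighter than vehicle. Peroxide doses suitable for antibody staining suppress this sensor's luminescence. Its half-hour response typically grows from around 12.5 µM to just 50 µM.

Establish the reference first. Dilute peroxide twofold from 200 down to about 3 µM and expose eight wells per concentration, plus vehicle, for 30 minutes. Replace the medium with medium containing D-luciferin at 150 µg/mL and measure four minutes later. Pick a concentration below the peak, perhaps 25 µM. Your own curve should decide, as the range I quoted comes from osteosarcoma cells.

Also make fibroblasts expressing the same construct with the binding-defective R163A WWE domain on the N-terminal fragment. Give them every peroxide dose and every extract, and calculate mean treated signal over mean vehicle signal separately for both lines. Credit an extract with inducing poly(ADP-ribose) when the sensor goes up and the mutant holds steady. If both go down, dilute the extract and retest, because interference could be hiding a response.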